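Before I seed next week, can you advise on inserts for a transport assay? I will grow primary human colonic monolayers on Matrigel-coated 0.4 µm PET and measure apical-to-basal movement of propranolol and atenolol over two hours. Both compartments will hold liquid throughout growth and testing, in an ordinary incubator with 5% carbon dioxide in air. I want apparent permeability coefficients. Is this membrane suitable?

Yes, it is suitable. Matrigel-coated 0.4 µm PET supports a continuous primary colonic sheet in submerged culture.

It lets these cells down at a static anaerobic air-liquid interface. There, a monolayer that seemed healthy in air becomes patchy, and a day with Lactobacillus rhamnosus GG kills or detaches most of it. For that work I would use 8 µm PET with an anchored, dried collagen I film under the Matrigel. Your cells stay submerged and aerobic, so you have no reason to make that support.

Grow the monolayers to confluence and confirm their integrity with your usual electrical resistance or paracellular marker check. Add the drugs apically, sample the basal compartment at intervals, and correct for any volume removed. Include a coated, cell-free insert to show the resistance of the support itself. Calculate apparent permeability as (dQ/dt)/(A × C₀), where dQ/dt is the amount arriving per unit time during the linear phase, A is membrane area, and C₀ is the starting apical concentration. Go ahead and seed the inserts you have.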